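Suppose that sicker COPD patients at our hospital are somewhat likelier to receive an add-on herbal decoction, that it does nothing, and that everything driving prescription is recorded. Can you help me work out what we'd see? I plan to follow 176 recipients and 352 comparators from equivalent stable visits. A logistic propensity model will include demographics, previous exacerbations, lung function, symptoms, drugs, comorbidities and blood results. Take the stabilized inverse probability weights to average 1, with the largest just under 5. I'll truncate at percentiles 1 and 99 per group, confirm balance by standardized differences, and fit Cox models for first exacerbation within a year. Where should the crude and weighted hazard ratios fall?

Let's draw severity with two arrows, one to prescription and one to exacerbation, and no arrow from decoction to outcome. Both groups start at equivalent stable visits, so what separates them is baseline risk. The crude comparison attributes the recipients' extra risk to the decoction. Because everything driving prescription is recorded, a reasonably specified propensity model should cancel that difference.

Could a few heavily weighted patients spoil the cancellation? A weight just under 5 represents at most about 3% of the recipient group's total, or 1.4% of the comparators'. That costs us some precision, but nobody dominates, and it does not suggest a serious lack of overlap.

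Could truncation bring the confounding back? The largest weights tend to belong to mildly ill recipients and very ill comparators. Capping them leaves recipients slightly sicker and comparators slightly healthier, so the two errors add. However, we are capping only about two recipients and four comparators at the upper end. Even cutting two recipient weights from 5 to 3 moves only about 2% of that group's weight. We might shift the hazard ratio by a few percent at most, and checking balance after truncation would reveal anything substantial.

We should therefore expect a crude hazard ratio modestly above 1, perhaps 1.2 to 1.4 as a rough guess, depending on how strongly severity drives prescribing. The weighted ratio should fall close to 1. If about half the patients exacerbate, a robust 95% interval around that would run roughly from 0.75 to 1.3. The apparent harm should disappear with weighting, and the plan can stand.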